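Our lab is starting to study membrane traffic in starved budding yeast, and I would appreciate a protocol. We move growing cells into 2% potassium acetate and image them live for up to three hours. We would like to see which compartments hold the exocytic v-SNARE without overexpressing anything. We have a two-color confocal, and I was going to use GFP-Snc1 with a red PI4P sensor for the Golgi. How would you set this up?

The combination of low expression and acetate is what stands out, because it makes your choice of paralog decisive. Snc1 owes much of its textbook appearance to overexpression. Under your conditions, hardly any cells will show Snc1 foci, and adding GFP copies will not recover them. Snc2 remains easy to see on a reorganized trans-Golgi network (TGN), so use Snc2. Your sensor would also mislead you, since Golgi PI4P drops in starvation and the sensor falls off a compartment that is still there.

1. Integrate the SED5 promoter and a single N-terminal GFP at the SNC2 locus. If possible, do the same for SNC1 in a second strain.
2. Replace the sensor with an integral membrane protein. Fuse three mCherry copies to the C-terminus of Drs2, leaving green for Snc2, which is dim with mCherry. Tlg2 tagged at its N-terminus is an option for the early TGN. Avoid clathrin, and validate Sec7 before relying on it.
3. Inspect unstarved cells. You should find four to six TGN spots, with Snc2 chiefly inside the cell and at the necks of large buds.
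4. Sample both early and late in acetate. Drs2 should condense into one to three bigger spots, and a small, increasing minority of cells will have none.
5. Establish what fraction of cells have foci in each color before computing Pearson correlations. Each protein's overlap with Tlg2 increases markedly in starvation, but you need to verify Snc2 against Drs2 directly.
6. Acquire stacks through the entire cell at roughly ten-second intervals. Tlg2 arrives and departs ahead of Drs2, so snapshots can mislead.

These expectations rest on a single strain background and medium, and the promoter is only roughly native in strength. Compare both paralogs if you change the stress or promoter. Their difference is unexplained, and diffuse Snc1 may still be functional.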